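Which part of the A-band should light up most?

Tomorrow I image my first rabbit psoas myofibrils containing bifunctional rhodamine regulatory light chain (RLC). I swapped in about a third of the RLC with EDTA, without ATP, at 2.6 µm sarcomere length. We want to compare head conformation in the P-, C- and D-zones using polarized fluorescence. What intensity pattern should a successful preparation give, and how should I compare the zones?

**Accepted answer**

Expect the P-zone, nearest the filament center, to be brightest. You might bet on C and D because their strained, actin-bound heads could shed RLC faster, but accessibility seems to win. Without ATP you were in rigor, with a crowded overlap lattice beginning roughly 0.2 µm from the M-line. Much of the P-zone escapes it. Troponin C similarly favors the I-band.

Measure your point spread function (PSF) first. If it is around 470 nm wide, the two P-zones will merge into one bright middle, possibly with no dark stripe.

Next, fit total intensity using blurred zonal densities, ρ, initially allowing 10% nonspecific label. Not every lab sees the enrichment, and its cause is inferred, so check that this describes your images better than blurred uniform labeling does.

Compare conformation through the order parameter P2, obtained from the four excitation and emission polarization pairs. Bright zones bleed into dim neighbors, so fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ denoting convolution.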